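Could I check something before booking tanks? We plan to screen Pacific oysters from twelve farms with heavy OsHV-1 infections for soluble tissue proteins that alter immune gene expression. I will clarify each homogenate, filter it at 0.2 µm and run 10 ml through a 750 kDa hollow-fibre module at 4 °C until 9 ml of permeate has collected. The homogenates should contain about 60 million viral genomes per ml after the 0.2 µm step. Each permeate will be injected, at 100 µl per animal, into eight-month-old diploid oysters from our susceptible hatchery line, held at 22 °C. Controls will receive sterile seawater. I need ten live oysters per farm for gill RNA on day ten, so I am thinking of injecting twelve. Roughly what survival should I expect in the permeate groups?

It's tempting to expect nearly complete survival, since OsHV-1 particles exceed 100 nm and a 750 kDa membrane has pores of roughly tens of nanometres. But that rating describes nominal retention for concentrating material. Keeping 99.9% is excellent for that purpose, whereas we need the liquid passing through to be noninfectious, and a few large pores or a slight seal leak could defeat us.

How much margin do we have? Before ultrafiltration, each injection would contain 60 million × 0.1 = 6 million genomes. If, for illustration, one in a thousand passed, we'd inject 6,000,000/1,000 = 6,000. At one in ten thousand, we'd still inject 600. Some genomes will be free DNA or damaged particles, but we can't assume they all are.

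Does anything else protect us? The 0.2 µm filter passes this virus, and working at 4 °C preserves it. Our oysters are young and susceptible, injection bypasses their external barriers, and 22 °C permits disease. Deaths would typically begin within several days, so day ten is too late to escape them. One infected animal could also infect its tankmates, which makes a few spares poor insurance.

With twelve, we need 10/12, or 83%, survival in every group. Adding animals wouldn't rescue the interpretation either, because survivors' gill RNA could reflect infection rather than soluble proteins, and seawater controls wouldn't distinguish the two.

For planning, we should allow for half or more dying in any group that receives infectious carryover, against perhaps 90% or better survival with clean permeate. Those are rough judgements, and we can't tell how many groups would be affected without knowing this module's clearance. I'm fairly sure twelve isn't a dependable number yet.

Let's hold the full booking and run a contained ten-day pilot with a few permeates and seawater controls in separate tanks, testing both dead and surviving oysters for OsHV-1 by qPCR. We should book only once permeate recipients stay both alive and uninfected.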